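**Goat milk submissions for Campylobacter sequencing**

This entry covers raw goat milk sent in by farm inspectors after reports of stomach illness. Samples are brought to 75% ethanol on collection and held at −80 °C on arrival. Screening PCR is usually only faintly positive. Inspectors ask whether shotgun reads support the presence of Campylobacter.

1. Pellet 4 mL at 16,000 × g, drain well to remove ethanol, and resuspend in 200 µL of PBS.
2. Perform HostZERO host depletion before bead beating, because goat DNA otherwise swamps the target. Ethanol storage is no reason to skip this, since bacterial DNA can survive the treatment.
3. Validate first on treated and untreated splits, including unspiked milk and milk spiked before preservation, because Campylobacter recovery is unproven.
4. Sequence kit blanks, because contaminants can imitate enrichment.
5. Adopt depletion if target reads per million increase and clearly exceed background.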